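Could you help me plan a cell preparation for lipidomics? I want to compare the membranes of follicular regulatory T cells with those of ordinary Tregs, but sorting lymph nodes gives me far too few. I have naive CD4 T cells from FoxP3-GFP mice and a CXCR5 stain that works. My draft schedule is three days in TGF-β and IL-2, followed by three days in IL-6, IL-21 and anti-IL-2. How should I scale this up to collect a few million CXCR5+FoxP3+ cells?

Replace both stages with one culture before you scale up. TGF-β present from activation induces both markers, and the IL-2 the cells secrete sustains FoxP3 while allowing CXCR5. Your first stage would suppress CXCR5 with extra IL-2, and your second would leave most CXCR5+ cells without FoxP3. Tregs isolated from immunised mice withstand IL-6 and IL-21, but culture-induced ones largely do not.

Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL. Seed 4×10⁴ naive cells per well in 200 µL complete RPMI, already containing TGF-β, anti-IFN-γ and anti-IL-4. Titrate from 5 ng/mL TGF-β and 10 µg/mL of each blocking antibody. Neither add nor neutralise IL-2. Sort at day 3.5 without replating, expecting roughly 40% or more double-positives.

For more material, fill more wells, because crowding probably changes IL-2 levels. Stain an aliquot for intracellular FoxP3, since GFP can outlast the protein.

The expected yield rests on one laboratory's experience, so run a pilot. Resemblance in markers also does not establish matching lipids, so check your key findings in freshly isolated cells.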